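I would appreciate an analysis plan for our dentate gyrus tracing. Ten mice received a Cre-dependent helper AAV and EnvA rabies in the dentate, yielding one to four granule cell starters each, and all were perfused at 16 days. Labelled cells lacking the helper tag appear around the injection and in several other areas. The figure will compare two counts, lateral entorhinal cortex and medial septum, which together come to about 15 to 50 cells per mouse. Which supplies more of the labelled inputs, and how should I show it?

Tracer uptake through leaky, Cre-independent TVA expression is concentrated where the helper was injected, and those cells apparently make too little glycoprotein to label distant regions. It matters when a sparse experiment counts neurons near the injection as inputs, in which case background from matched no-Cre animals must be subtracted. Both of your regions lie far from the dentate injection, and no local count enters your comparison, so use the counts as they stand.

1. Outline both regions consistently and sample them at the same section interval.
2. Count entorhinal cells (E) and septal cells (S) in every mouse.
3. Calculate E/(E + S) per mouse. Keep the denominator to these two regions, because a whole-brain total would bring in the injection site.
4. Plot all ten fractions with their mean, and bootstrap mice for an approximate 95% interval. An interval wholly above 0.5 favours entorhinal cortex, and one wholly below favours septum.

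List the counts and starter numbers too. Word the conclusion in terms of labelled neurons, since the tracer may cross the two pathways with different efficiency.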